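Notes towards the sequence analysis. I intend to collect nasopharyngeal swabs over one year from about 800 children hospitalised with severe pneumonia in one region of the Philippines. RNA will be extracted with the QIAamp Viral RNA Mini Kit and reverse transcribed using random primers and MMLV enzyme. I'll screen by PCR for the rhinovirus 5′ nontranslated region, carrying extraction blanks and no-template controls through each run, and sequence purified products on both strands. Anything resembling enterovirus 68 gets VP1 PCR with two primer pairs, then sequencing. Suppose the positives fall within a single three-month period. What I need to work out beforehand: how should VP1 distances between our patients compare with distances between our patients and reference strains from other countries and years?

Following the RNA from swab to sequence, I see losses mainly affecting which patients get typed. Extraction and random priming should retain any lineage, while scarce template or primer mismatches could make VP1 amplification fail. Two primer pairs reduce that risk, and sequencing the bulk product on both strands averages out most polymerase errors.

Could template move between samples and make patients look alike? That would require repeated transfer while the blanks stayed clean. Carried-over screening amplicon also cannot yield VP1 sequence, so whole RNA, cDNA or VP1 product would have to move. With clean controls, I consider that unlikely to create the cluster, although I would re-extract any weak positive identical to a strong neighbour. Identical sequences alone are unsurprising: at roughly 0.5% change per year, VP1 gains only about one substitution in three months.

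I therefore expect our patients' viruses to be much closer to one another than to most references. As rough nucleotide estimates, I expect 0 to 2% between patients, several percent to about 10% against other countries and years, and 12 to 15% against the 1962 Fermon prototype. A contemporary foreign strain could fall within our cluster, and two introduced lineages would give two tight groups, but one local outbreak cluster is likeliest.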